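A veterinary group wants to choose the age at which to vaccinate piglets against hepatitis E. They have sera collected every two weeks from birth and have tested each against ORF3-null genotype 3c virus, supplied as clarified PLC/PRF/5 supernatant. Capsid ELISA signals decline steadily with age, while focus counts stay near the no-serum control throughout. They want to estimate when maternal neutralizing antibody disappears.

Most people would first plot titer against age and conclude that neutralizing antibody was never there. Consider, though, how a focus count arises. If a fraction s of infectious particles is hidden from antibody, and serum neutralizes a fraction n of the rest, then:

Fraction of foci remaining = s + (1 − s)(1 − n).

When s approaches one, counts barely depend on antibody. That is expected here, because PLC/PRF/5 cells release membrane-wrapped particles even without ORF3. Estimating decay therefore requires reducing s first.

Add one volume of 10% sodium deoxycholate to nine of supernatant, incubate for 2 hours at 37°C, and recover the virus by 50 kDa ultrafiltration. Check processed virus-free medium for toxicity, then retitrate. Evidence across strains is thin, so compare known positive and negative sera on treated and mock-treated virus.

Now retest the piglets at a fixed infectious dose, plot log 50% titer against age, and estimate when it crosses the detection limit. This dates the loss of measurable anti-capsid neutralization, without establishing when protection ends.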